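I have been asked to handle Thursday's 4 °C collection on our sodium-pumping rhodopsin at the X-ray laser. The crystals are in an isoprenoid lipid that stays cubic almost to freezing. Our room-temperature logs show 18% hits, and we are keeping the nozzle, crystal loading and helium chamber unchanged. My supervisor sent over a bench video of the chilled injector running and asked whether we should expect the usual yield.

That video was taken without X-rays, so it will understate the width. Cold cubic phase can stiffen and extrude wider, then bunch into lumps under pulses that would snap a warm stream. The longer path could roughly double my hits. More will contain several crystals, so I expect a smaller share to index, but more indexed frames overall. Evidence for this is slim. I will film both temperatures with the beam on, take the cold-to-warm ratio r of mean diameters, and test the predicted hit fraction, 1 − 0.82^r, in a pilot.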